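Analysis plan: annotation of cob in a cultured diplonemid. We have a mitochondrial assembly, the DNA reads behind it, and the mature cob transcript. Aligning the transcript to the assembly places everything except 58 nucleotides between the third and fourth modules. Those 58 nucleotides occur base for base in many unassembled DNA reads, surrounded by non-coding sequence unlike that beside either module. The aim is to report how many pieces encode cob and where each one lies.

An unplaced stretch can be the end of a neighbouring module, hidden from the aligner by dense A-to-I and C-to-U editing. When a stretch has no genomic match, both neighbours should therefore be extended into their flanks with those substitutions allowed. Here, however, all 58 nucleotides have an exact DNA match at a separate locus, so the gap reflects an incomplete assembly. We will assemble the matching reads, add the contig to the reference, and annotate the stretch as an ordinary additional module. The downstream modules will be renumbered accordingly.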